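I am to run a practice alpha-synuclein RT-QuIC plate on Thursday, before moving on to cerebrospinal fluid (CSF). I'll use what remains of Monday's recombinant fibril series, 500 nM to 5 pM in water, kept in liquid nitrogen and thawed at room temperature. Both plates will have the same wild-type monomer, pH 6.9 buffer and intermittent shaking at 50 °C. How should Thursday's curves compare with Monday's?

The tubes will be the same, but they will have been through a physical treatment between measurements. Their labels count only total material. A rate also depends on the state of that material, so equal labels needn't give equal curves.

I might have guessed that freezing weakens dilute seeds, but the known behaviour under these conditions runs the other way. One cycle in water can shorten lags markedly, and five shorten them further, possibly by snapping fibrils into more growing ends. So I expect earlier rises on Thursday, especially near 5 pM, and a flatter plot of lag against log concentration. I could easily mistake that for better pipetting. Used as a calibration, it would make unknowns read too low.

The leftovers will do for practice. I'll book whatever duration suffices on Monday, and shorten it only after measuring the shift here, since the evidence comes from one laboratory. For real calibration I'll dilute single-use concentrate on the day, into seed-negative CSF when the samples are CSF. Seeds in that fluid show no obvious response to five cycles, but the fluid itself may speed or slow our assay. I'll spike several donors' negative CSF equally, beside water, and treat lag-based amounts across donors as rough.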